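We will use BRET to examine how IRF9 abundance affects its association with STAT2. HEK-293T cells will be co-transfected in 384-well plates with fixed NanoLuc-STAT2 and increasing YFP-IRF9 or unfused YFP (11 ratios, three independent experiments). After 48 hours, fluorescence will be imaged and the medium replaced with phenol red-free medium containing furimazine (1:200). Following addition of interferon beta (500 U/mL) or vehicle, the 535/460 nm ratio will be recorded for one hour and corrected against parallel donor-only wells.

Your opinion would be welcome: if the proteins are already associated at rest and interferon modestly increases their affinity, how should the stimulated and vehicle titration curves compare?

My first thought is whether the substrate lasts. A 1:200 dilution gives furimazine at roughly tens of micromolar, or around a nanomole per well, and bright cells can consume a good part of that in an hour. However, falling light output scales both channels together. Even a tenfold decline leaves their ratio essentially intact unless counts approach background, and the parallel donor-only wells track shared drift. With NanoLuc's brightness, I expect noisier late readings at worst.

Next I compare the timescales. Interferon beta at 500 U/mL should drive STAT2 phosphorylation within roughly 10 to 30 minutes, whereas substantial induction of competing endogenous IRF9 takes hours. The recording window suits the question.

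Then I consider saturation. For simple binding, half-maximal BRET needs a total acceptor concentration equal to the dissociation constant plus half the donor concentration. As a rough illustration, if the effective constant falls from 20 to 10 nM with 20 nM donor, the midpoint moves from 30 to 20 nM. With 200 nM donor, it moves only from 120 to 110 nM. High donor expression thus preserves the direction but could hide the shift. NanoLuc is easily read at low expression, so I would set the fixed donor dose low and would not take overlapping curves as proof of unchanged affinity.

I expect both IRF9 curves to rise and saturate against measured acceptor:donor expression, well above the shallow, roughly linear unfused YFP control. The interferon curve should lie slightly to the left, with a lower BRET50 and the clearest separation at subsaturating IRF9. The curves should converge on about the same plateau, since greater affinity cannot add binding once STAT2 is fully occupied. A changed plateau would suggest altered geometry or composition of the complex.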